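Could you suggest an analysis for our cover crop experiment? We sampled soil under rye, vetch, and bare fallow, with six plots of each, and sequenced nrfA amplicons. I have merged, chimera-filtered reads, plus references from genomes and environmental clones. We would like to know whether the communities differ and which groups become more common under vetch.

Put most of your effort into the reference labels. One nrfA clade can span several phyla, and one genus can carry several clades. With organismal lineages alone, classifier votes scatter, and your vetch responders may come back as unclassified Bacteria.

1. Place every reference copy on a protein tree with members of the published clades. Mark doubtful placements as unassigned.
2. Keep clones that fall within clades, padding their missing ranks.
3. Write each lineage as `CladeX_Bacteria;CladeX_Phylum;CladeX_Class;CladeX_Order;CladeX_Family;CladeX_Genus;` so that support can collect at clade level.
4. Cluster with OptiClust at 97%. Greedy clustering can swallow distinct sequences into abundant OTUs, costing you taxonomic detail and crop differences.
5. Run classify.seqs on the representatives, beginning with a permissive bootstrap cutoff of 50. Report each clade with its deepest supported taxon.
6. Run PERMANOVA on the full table, repeating over about ten rarefactions to check stability.

Getting more names does not establish that they are right. Measure errors on held-out references, adjust the cutoff accordingly, and confirm the vetch responders on the tree.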